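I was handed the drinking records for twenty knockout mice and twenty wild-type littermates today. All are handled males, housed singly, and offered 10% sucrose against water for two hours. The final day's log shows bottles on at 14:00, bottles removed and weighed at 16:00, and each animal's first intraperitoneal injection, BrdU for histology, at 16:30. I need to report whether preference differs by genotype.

Does that injection matter? An unfamiliar one just before a session can push water intake up and preference down without changing sucrose intake. In that case I would want daily vehicle injections until water returned to normal. Here the bottles had already been weighed when the mice were injected, so it cannot have affected these readings. I'll proceed normally: subtract drip, calculate 100 × sucrose / (sucrose + water) for each mouse, and compare genotypes, showing both volumes beside the percentages.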